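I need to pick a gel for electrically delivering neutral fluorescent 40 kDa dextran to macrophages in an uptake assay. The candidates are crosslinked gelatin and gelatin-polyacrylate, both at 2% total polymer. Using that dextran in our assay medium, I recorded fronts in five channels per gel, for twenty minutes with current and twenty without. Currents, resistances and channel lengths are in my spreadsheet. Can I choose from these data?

Yes, you can. Trouble arises when a tracer stands in for cargo of another size, because bigger molecules can move slower in dilute gelatin and faster in an anionic blend. You tracked the cargo itself in its final medium, so the ordinary comparison holds.

For each channel, multiply current by resistance and divide by length to get E. Then calculate μ = (v_on − v_off)/E, compare the means with their errors, and take the faster gel. Reports on size effects vary, so check by remeasuring if you later change cargo.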